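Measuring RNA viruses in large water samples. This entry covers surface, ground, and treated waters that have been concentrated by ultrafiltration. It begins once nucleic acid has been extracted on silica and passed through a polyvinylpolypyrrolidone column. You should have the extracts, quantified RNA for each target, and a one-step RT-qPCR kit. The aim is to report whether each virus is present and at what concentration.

1. **Put T4 gene 32 protein (gp32) in the master mix at 25 ng/µL final.** Include non-acetylated bovine serum albumin (BSA) at 400 ng/µL as well. Humic inhibitors can pass through both columns, and BSA by itself may win back one cycle at best. With gp32, a badly inhibited extract may improve by five or more, probably through better reverse transcription.

2. **Prepare the mix in bulk.** Each 25 µL reaction takes 0.0625 µL of 10 mg/mL gp32, too little to pipette singly, and 0.5 µL of 20 mg/mL BSA. Begin with 5 µL of template. Give standards the same mix so that they remain comparable.

3. **Leave out betaine and GC-rich enhancers.** They can make reactions with RNA targets fail.

4. **Validate the mix locally.** These concentrations are unoptimized, the evidence is slight, and not every laboratory sees a benefit. Clean extracts and inhibitor-tolerant kits may gain less. On one plate, spike target RNA into your worst extracts and clean water, testing no additive, BSA, gp32, and both in at least triplicate.

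5. **Choose the mix with the fewest failures and least delay.** The delay in threshold cycle is ΔCt = extract Ct − water Ct, corrected for any native target. Suppression is about (1 + E)^ΔCt, where E is fractional amplification efficiency, so a three-cycle delay at full efficiency means an eightfold underestimate.

6. **Run a spike check on every sample with each target's own assay.** Inhibition can persist despite both proteins, even in clear, treated water. A surrogate virus may be delayed far less than your target.

7. **If ΔCt exceeds about two, dilute or repurify, and retest.** Dilution comes after the additives because a tenfold step costs about 3.3 cycles.

8. **Record still-inhibited negatives as inconclusive.** Such a reaction could have missed virus that was present.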